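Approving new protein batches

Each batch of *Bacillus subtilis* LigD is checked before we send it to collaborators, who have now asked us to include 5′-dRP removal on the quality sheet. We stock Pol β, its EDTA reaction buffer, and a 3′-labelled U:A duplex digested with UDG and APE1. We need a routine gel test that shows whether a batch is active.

Most people would borrow the Pol β buffer, which would fail good batches. LigD needs this substrate's one-nucleotide gap filled before dRP release becomes detectable.

1. Supply 0.6 mM MnCl₂ and 10 µM dTTP without excess EDTA, so that filling can proceed.
2. Include nucleotide-free and enzyme-free tubes to show the dependence and background.
3. After 30 minutes at 30°C, stabilise remaining dRP with 100 mM fresh NaBH₄ on ice.
4. Report background-corrected products/(products + remaining dRP), including adenylated and sealed strands, because LigD can carry repair beyond release.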